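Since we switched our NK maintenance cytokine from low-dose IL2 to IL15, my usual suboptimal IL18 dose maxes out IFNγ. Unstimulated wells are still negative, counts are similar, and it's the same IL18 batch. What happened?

Most likely, IL15 has primed your NK cells to respond to much less IL18. The two synergize strongly for IFNγ, while maintenance IL15 alone induces little, so your unstimulated wells can stay negative.

There are two versions of this, which can coexist:

- IL15 remaining in the assay is acting as a costimulus. Washing twice and stimulating without it should reduce the response.
- The cells remain primed after IL15 is removed. An overnight rest in your old low-dose IL2, or a few days in less IL15 (try 1 to 2 ng/ml), should help.

To distinguish them, split one culture into unwashed, freshly washed, and washed and rested cells. Run threefold IL18 dilutions from your usual dose down about 100-fold, plus a zero, at equal viable cell numbers. Include IL2-maintained cells if you have them. If washing restores the old response, it was carryover, whereas needing the rest points to priming. If you read IFNγ by ELISA, dilute the supernatants further too, since the plateau could be the assay's ceiling.

If you are keeping IL15, the simplest fix is to choose a new IL18 dose giving 30 to 50% of maximum and standardize the time since the last feed. If you need continuity with earlier data, return to IL2, because matching IFNγ output won't make the cells equivalent.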